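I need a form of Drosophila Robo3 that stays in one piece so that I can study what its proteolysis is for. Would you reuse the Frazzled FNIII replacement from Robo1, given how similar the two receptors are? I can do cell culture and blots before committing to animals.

Borrowing a paralog's design is customary, but here it leaves Robo3's fragments unchanged in culture and eliminates detectable binding to RPTP69d, a partner that boosts surface Robo3. The boost disappears too. Is that down to the lost binding? I think it very likely is.

Pinpoint the cut instead, using truncation standards or mass spectrometry, and try small changes there. Test each against wild type, with and without RPTP69d, by blotting cells and medium, co-immunoprecipitating and measuring surface over total Robo3. Commit to animals only when shedding falls and both binding and the boost survive.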